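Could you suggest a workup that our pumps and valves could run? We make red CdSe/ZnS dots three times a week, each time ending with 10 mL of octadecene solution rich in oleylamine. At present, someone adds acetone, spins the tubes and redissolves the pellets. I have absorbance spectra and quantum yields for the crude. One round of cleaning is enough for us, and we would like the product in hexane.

You can use the oil itself to hold your dots in a column. In methanol, octadecene remains a separate liquid and spreads over hydrophobic beads, taking the dots with it. Transferring your acetone step to a column will probably capture less, since precipitated dots do not adhere unaided.

1. Shake a little crude with methanol and nonporous, octadecyl-silanized glass beads of 70–110 μm. Proceed if ultraviolet light shows coated beads rather than flocs or droplets.
2. Pack a 24 mL column and inject dye. Call the volume that elutes 99.5% of the integrated signal VE.
3. Flush with methanol, then pump in 2 mL of crude together with methanol, at up to 10 mL/min.
4. Pass 2 VE of methanol through the bed.
5. Only now apply 0.5 VE of ethanol, the stronger extractant, stopping early if dots emerge.
6. Switch to hexane and collect whatever fluoresces.

Each batch will need five cycles of around ten minutes. Purity should resemble one precipitation, but the evidence is limited, so check residual ligands by gas chromatography.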